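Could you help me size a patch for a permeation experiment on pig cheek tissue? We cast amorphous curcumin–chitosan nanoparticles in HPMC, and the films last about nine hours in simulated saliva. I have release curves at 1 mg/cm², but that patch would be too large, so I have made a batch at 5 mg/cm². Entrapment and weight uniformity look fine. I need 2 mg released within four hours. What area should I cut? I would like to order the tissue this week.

Hold the order until you have measured release from the new batch, because it may deliver less curcumin per square centimetre than the old one. In such a persistent gel, the particles probably dissolve faster than drug can leave, causing precipitation inside. Good entrapment does not exclude this.

1. Run both loadings for four hours, with enough medium to dissolve the whole dose. Use low standards and minimal dilution, and compare released mass as well as percentage.

2. Calculate area as 2 mg ÷ (measured payload × fraction released). Provisionally expect a few percent. Assuming a true payload of 4 mg/cm² and 3% release, you would need about 17 cm², which is impractical.

3. If release collapses, recast in a matrix that disintegrates sooner, starting with hydroxypropyl starch. Swapping plasticizers or adding a little alginate or polyvinyl alcohol is unlikely to rescue it.

4. Size the patch from the replacement's measured release, after checking content uniformity and storage crystallinity.

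Precipitation remains an inference. You can check it by assaying the spent film and examining it by X-ray diffraction.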